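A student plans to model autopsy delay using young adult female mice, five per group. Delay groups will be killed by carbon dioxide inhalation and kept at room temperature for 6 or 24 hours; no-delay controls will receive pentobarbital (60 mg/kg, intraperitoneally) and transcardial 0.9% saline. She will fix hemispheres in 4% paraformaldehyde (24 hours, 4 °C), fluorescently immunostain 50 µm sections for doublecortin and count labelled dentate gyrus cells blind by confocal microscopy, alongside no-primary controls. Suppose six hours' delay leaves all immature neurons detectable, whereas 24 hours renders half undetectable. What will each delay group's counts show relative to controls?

If I follow an immature neuron in a control mouse, it experiences a few minutes of anaesthesia, a brief saline flush, dissection and then fixative diffusing inward. In a mouse given carbon dioxide, it experiences a few minutes of acidosis and hypoxia before circulation stops. Could that difference alone change the count? Doublecortin is an abundant, already synthesised protein, and it would have to fall below detection in whole cell bodies. A few minutes of altered signalling is very unlikely to do that. The neuron then spends hours without energy in a cooling brain, its dendrites beading and its proteins degrading, but that is the delay she intends to model. Its processes may look worse at six hours while its cell body remains countable.

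I also notice that this neuron sits beside vessels still containing blood, whereas the control's vessels have been flushed. Red cells autofluoresce, which could add false counts or obscure faint cells. However, they are small, lack nuclei and lie within vessels, so confocal imaging and the no-primary sections should distinguish them readily from neurons in the subgranular zone. Because controls receive only saline through the heart, they gain no head start from perfused fixative, and all groups are fixed by the same immersion.

I expect the six-hour group's counts to be about the same as the controls', and the 24-hour group's to be about half. That fall would reflect lost detectability after death, with little contribution from the killing method.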